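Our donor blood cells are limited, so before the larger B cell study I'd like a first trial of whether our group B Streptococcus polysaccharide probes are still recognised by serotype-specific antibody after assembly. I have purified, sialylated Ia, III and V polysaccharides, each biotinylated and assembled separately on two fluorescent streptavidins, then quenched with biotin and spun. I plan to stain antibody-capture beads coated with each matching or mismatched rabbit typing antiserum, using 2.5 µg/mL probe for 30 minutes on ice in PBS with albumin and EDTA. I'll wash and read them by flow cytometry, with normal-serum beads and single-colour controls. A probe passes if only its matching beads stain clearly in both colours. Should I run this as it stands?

The main thing to ask is whether your beads could give a misleading pass. Rabbit serum might bind streptavidin or a fluorophore, or an aggregated probe might simply stick. Either should also show up on the normal-serum beads or when the same antiserum meets the other probes, which carry the same streptavidins. Your biotin quench limits exchange between assemblies, and the spin removes large aggregates. Cross-reaction between the related capsules would appear in the mismatched combinations.

A misleading failure is also possible, because only part of the IgG captured from an antiserum is capsule-specific. However, typing sera are selected for strong reactivity, and a repeating polysaccharide can bind several neighbouring antibodies at once, which favours retention through washing. The two colours may compete for sites, but equivalent probes should share them, and your single-colour controls help you interpret an imbalance. I can't promise that 2.5 µg/mL is optimal, but a dim result would cost only beads and a little probe, so titrating everything beforehand gains little.

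The buffer and temperature pose no evident problem. Antibody binding generally needs no divalent cations, and half an hour on ice at neutral pH should not remove sialic acid. Biotinylation or assembly could have masked epitopes, but that is what you are testing. Polyclonal sera may still recognise a partly altered polysaccharide, so a pass would not prove that every sialic acid-dependent epitope survives, nor predict background on human B cells. Neither is needed to answer your present question of whether serotype-specific recognition remains.

Yes, run it as it stands. Clear staining of only the matching beads in both colours would justify taking that probe forward to donor cells.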